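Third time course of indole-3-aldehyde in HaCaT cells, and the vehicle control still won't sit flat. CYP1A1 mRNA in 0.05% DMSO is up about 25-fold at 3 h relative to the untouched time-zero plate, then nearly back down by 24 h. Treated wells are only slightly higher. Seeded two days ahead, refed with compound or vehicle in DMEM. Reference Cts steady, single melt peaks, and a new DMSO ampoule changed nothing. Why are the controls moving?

The medium change is the likeliest cause. Tryptophan in DMEM forms AhR agonists, including FICZ, particularly with light and riboflavin present, but even dark-stored DMEM can be strongly active. Refeeding gives a burst of CYP1A1 transcription, which fades as the induced enzyme clears the ligands. Your untouched time-zero plate never gets that pulse, and indole-3-aldehyde is a weak enough agonist to be hidden by it.

Fresh serum, if you include it, can bring its own AhR activators, but can also damp the response to DMEM by an amount that varies between runs. Temperature and pH shifts during handling may add a little. DMSO at 0.05% is unlikely to explain this, and your qPCR checks are reassuring.

Next time, dose without refeeding. Leave the seeding medium on, or make the last change at least 24 h beforehand. Prepare a 10x intermediate in conditioned medium from spare wells and add a tenth of the final volume, keeping DMSO at 0.05%. Work quickly with the hood light off. Collect at 0, 3, 6 and 24 h, and express each treatment against its time-matched vehicle at similar confluence.

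Before another full course, run a single 3 h comparison of untouched cells, their own medium removed and returned, DMSO spiked into old medium, and fresh medium without DMSO. Include fresh medium with and without serum if relevant. Induction only with fresh medium confirms the source, the serum pair separates DMEM from serum, and a rise after returning old medium points to handling. Adding 10 µM CH-223191 an hour before and during one refeed will check that it is AhR dependent.

If you must refeed, use a new bottle kept in foil, warmed in the dark, with the same serum lot throughout. That may well still induce, in which case try tryptophan-free DMEM with freshly dissolved tryptophan added back. Or dose in pure adult human serum or, for the 3 h point only, PBS, since both have little AhR activity. Check that your HaCaT cells stay attached and responsive, and compare only within one fluid, as it changes the response to agonists.

Once the baseline is flat, try 10, 50 and 100 µM indole-3-aldehyde alongside 10 nM FICZ as a positive control. Your existing runs don't show that the compound is inactive, since the background may have used up much of the response.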